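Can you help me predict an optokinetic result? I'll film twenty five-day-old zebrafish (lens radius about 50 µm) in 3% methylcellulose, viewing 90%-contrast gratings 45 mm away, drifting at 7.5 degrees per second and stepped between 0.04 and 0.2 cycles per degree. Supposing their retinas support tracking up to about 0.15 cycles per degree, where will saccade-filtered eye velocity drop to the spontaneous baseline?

Following a stripe from the screen to the eye trace, the first place it could change is on entering the dish. A flat air-to-liquid boundary would shrink its apparent angular width by about a quarter, making a nominal 0.11 cycles per degree look like 0.15. With the larva centred in the usual round dish, though, horizontal rays cross the wall almost perpendicularly and the stripe spacing is preserved. Clear, bubble-free methylcellulose should cost little contrast at such coarse spacings.

Next the light must be focused, and 45 mm might seem too close. For this eye, however, it is 900 lens radii away. If the eye is focused at infinity, the angular blur is roughly the aperture divided by the distance, or 0.1 mm over 45 mm, which is about 0.13 degrees. One cycle at 0.15 cycles per degree spans 6.7 degrees, about fifty times more. Blur would have to reach several degrees to erase the grating, requiring a screen only a millimetre or two away. Your viewing distance therefore has a negligible effect.

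The retina then turns the moving pattern into a fluctuating signal, which could be lost if it flickered too quickly. At 7.5 degrees per second, your gratings give 0.3 to 1.5 Hz, with about 1.1 Hz at the supposed limit. Larvae follow those rates comfortably, so stripe spacing should remain the limiting factor. Removing the resetting saccades leaves the slow tracking movement you want to measure.

I would expect clear tracking at the coarser gratings, weakening as you approach the limit and merging with the spontaneous baseline at about 0.15 cycles per degree, with no stimulus-driven movement at 0.2. The last detectable response may fall one step below 0.15 because tracking fades gradually into noise, but there is no reason here to expect a substantially lower cutoff.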